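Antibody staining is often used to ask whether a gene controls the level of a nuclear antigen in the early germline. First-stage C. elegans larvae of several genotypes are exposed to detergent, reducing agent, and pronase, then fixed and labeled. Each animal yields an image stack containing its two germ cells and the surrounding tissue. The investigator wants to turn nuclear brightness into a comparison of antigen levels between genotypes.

Brightness depends on both the antigen present and the antibody's access to it. Access depends on the extent of digestion, which we can sketch as D = r × t, for rate r and time t. Too little digestion excludes antibody, while too much scatters the cells.

Holding t constant equalizes D only if r is constant. Yet strains lacking any reported cuticle defect differ severalfold: some are ready at 7 minutes, others at 15–30, and occasionally one is still intact at 30. A low r can thus pass for a low antigen level. Because r cannot be predicted from genotype, we must observe D and let t vary.

First, limit other variation. Use matched, water-washed pellets, for which about 5 µL is enough and 40 µL is the maximum. Apply 200 µL freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose) for exactly 2 minutes. Dilute with 800 µL egg buffer, centrifuge for 1 minute at 16,000 × g, and rinse five times with egg buffer.

Second, and most importantly, equalize D. Digest at room temperature in 100 µL egg buffer containing 15 mg/mL pronase E, making a few passes per minute through a 25-gauge needle. View 1–2 µL from each tube every few minutes under a dissecting microscope. Once fragments and single cells, dust-like at 100×, start to accumulate, quench that tube with 900 µL L-15 plus fetal bovine serum and note t. Centrifuge for 3 minutes at 1,300 × g, wash twice in that medium, and fix.

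Third, correct for residual differences in access. Within single slices, calculate R = mean germ nuclear fluorescence / mean fluorescence of the nearest somatic nucleus, and average R per animal. The denominator must show real staining and be independent of genotype. Division therefore cannot rescue an unstained strain that resisted 30 minutes. That is a technical failure, and a reason to keep an independently made strain.

The quoted times are one laboratory's observations, and their influence on staining has not been systematically examined. Pilot every strain, and look for dependence of R on t among replicates of one genotype.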